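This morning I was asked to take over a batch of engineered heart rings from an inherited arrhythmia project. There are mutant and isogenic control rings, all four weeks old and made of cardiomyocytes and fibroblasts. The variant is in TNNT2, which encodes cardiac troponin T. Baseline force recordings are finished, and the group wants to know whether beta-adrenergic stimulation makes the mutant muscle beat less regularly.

I should use bath isoprenaline on the rings we have. An agonist can give false reassurance when the variant also makes sympathetic neurons hyperactive, as KCNH2 variants can, because it bypasses the faulty cells. Cardiac troponin T, however, is a sarcomeric protein, and our question concerns the muscle's own receptor response. Growing neurons would add months without being needed. I will record a fresh baseline, add 1 µM isoprenaline or vehicle, and compare interbeat-interval standard deviation between genotypes once the rate settles, checking the traces for extra beats.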